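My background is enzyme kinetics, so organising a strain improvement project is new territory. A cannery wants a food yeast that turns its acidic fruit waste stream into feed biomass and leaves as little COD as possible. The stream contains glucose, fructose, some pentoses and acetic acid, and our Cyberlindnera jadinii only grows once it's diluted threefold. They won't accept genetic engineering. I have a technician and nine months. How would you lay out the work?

I would try process changes first, then use adaptive evolution to close the remaining gap. The likeliest barrier is undissociated acetic acid (pKa 4.76), so raising the pH may achieve more than months of selection. C. jadinii consumes acetate readily once it is below toxic levels.

Spend the first six weeks on diagnosis. Measure sugars, acetate, nitrogen, phosphorus and soluble COD in several lots, ask about sulfite and sanitisers, and freeze a large reference batch. Compare growth across dilutions at native pH, 5 and 6, with and without ammonium and phosphate. Allow roughly 4 g of nitrogen per 100 g of sugar, and include a few other C. jadinii strains and feed-accepted yeasts. Measure the COD left after complete growth in diluted waste, since pectin and unusable sugars set a floor, then agree targets with the cannery. Also try aerated fed-batch or continuous culture, which can accept undiluted feed because acetate is consumed as it arrives. If that works economically, concentrate on it.

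Otherwise, use months two to six to evolve four to six independent lines in baffled flasks at 30 °C, at a pH the plant can afford. Start at one-third strength and transfer 1:20 to 1:50 every day or two, late enough to reward pentose use. Raise the strength by about ten percentage points after three consistent transfers, aiming for 200 to 300 generations. Freeze glycerol stocks and check purity fortnightly. If progress stalls, UV mutagenesis is an option, provided the cannery accepts it.

In month seven, screen about ten colonies per line against the parent, after two passages without stress to remove temporary acclimation. Rank them on dry biomass and supernatant COD, because serial transfer selects for speed and does not guarantee yield.

Keep the last two months for replicated fermenter runs of the best three on fresh waste lots, checking protein content and stability. Hold dissolved oxygen above about 20%, as oxygen limitation produces ethanol, which remains as COD.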